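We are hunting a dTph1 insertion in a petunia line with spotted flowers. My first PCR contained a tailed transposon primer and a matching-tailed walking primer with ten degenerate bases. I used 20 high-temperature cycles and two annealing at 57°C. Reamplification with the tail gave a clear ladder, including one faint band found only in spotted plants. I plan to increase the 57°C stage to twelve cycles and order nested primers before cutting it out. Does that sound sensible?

Leave that stage at two cycles, because its brevity is probably why your ladder is clear. Transposon flanks become amplifiable after a single unlikely walking-primer event. Other petunia DNA has to get lucky twice, which offsets its much greater abundance. Twelve cycles would let those unwanted products accumulate. Your present bands are probably junctions already, so nesting can wait.

Start by repeating the first PCR three ways, with the transposon primer, the walking primer and both. Reamplify each. Faint control smears are acceptable, but if the walking primer alone makes bands, drop to one permissive cycle. Order nested primers only if that background persists.

For more material, excise the faint band and reamplify it with the tail primer. Clone it before sequencing, since its ends are identical. The read should pass from your primer through the remaining dTph1 end into new DNA.

This approach has support mainly in maize, so finish by designing a flanking primer and testing whether the insertion follows spotting in your family.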